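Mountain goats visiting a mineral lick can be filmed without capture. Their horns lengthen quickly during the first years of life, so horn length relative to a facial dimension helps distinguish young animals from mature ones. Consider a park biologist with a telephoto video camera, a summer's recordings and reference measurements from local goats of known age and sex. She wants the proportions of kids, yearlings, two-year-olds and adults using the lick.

Compare many frames of each goat before measuring any, and choose the one in which the line from horn base to tip stands most nearly perpendicular to the line of sight. Do this even when the first image seems ideal. A slightly cocked head is difficult to detect until it is seen moving, yet it multiplies apparent horn length by the cosine of the tilt. The loss is 6% at 20 degrees and 13% at 30 degrees. Accepting the first presentable profile therefore tends to make goats too young, especially those just above a class boundary.

The remaining work supports this choice of view.

1. Select animals randomly from all parts of the gathering, since nannies with kids may keep apart from others. Retain about 40 seconds of footage on each side of the selection point.

2. In the chosen frame, divide horn length by the facial dimension used in the reference set, making sure that it too is seen squarely. Apply boundaries derived from goats of the same sex, and identify kids by body size.

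3. Retain goats whose horns cannot be measured, giving them a broad visual class where possible. Omitting them distorts the proportions if small animals are more often hidden.

4. Score a subsample twice, using the earliest acceptable view and the best view. Within each original class, calculate the proportion reclassified and the mean of best class minus original class. Resample individual goats to obtain a bootstrap interval.

5. Combine classes that often exchange members. Where only one photograph exists, favor wide categories and state that maturity is probably underestimated. An apparent surplus of two-year-olds may include adults.

Geometry gives the direction of this error, but its size in goats must be checked locally. The double scoring measures sensitivity to viewpoint and does not verify true age. Nor can any camera angle remove individual differences in horn growth.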